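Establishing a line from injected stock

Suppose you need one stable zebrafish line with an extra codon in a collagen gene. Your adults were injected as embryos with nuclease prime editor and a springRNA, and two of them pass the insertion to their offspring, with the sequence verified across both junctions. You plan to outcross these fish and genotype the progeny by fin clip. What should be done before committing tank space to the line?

Guide choice matters while you are still trying to create exact insertions in embryos. At that stage, a pegRNA with a homology arm of about 13 nt gives several times more than a springRNA, whereas an abasic spacer removes scaffold insertions with no discernible gain in exact ones. Your adults already transmit the correct allele, so embryo yield no longer limits the project.

1. Outcross both founders to wild-type fish. An exact allele is equally good whichever guide made it.
2. Genotype a sample of each clutch. Founder germlines are mosaic, and the carrier fraction tells you how many larvae to raise.
3. Divide the number of carriers you want by that fraction, and add an allowance for rearing losses. This sets the tank space.
4. Fin-clip the grown offspring and sequence the carriers, since one founder can transmit faulty alleles as well as the correct one.
5. Found the line from a confirmed carrier. Redesigning the guide would cost a generation to reach the allele you already have, so set up the outcrosses now.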